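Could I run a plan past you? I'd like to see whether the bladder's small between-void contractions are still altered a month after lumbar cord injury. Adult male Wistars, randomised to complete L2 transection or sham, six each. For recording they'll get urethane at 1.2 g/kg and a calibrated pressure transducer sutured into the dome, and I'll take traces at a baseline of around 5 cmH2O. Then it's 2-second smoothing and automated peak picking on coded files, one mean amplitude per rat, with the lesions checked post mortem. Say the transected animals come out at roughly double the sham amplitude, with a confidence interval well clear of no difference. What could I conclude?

Contraction amplitude depends on bladder distension, so a baseline mismatch could create a group difference. Here both groups are recorded at about 5 cmH2O with a calibrated transducer, and small departures from that are unlikely to produce a twofold effect. Equal pressure need not mean equal volume, since injured bladders enlarge and remodel, but that is part of the injury's effect and bears on the mechanism.

Urethane can damp bladder activity, and smoothing can blunt peaks. Both are applied equally, however, and contractions lasting several seconds or more should largely survive a 2-second window. Urethane's suppression of reflex activity after cord injury would more likely narrow the difference than create it. By one month, spinal shock has also passed.

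With randomisation, coded analysis, one value per rat and verified lesions, the result supports the conclusion that complete L2 transection leaves non-voiding contractions altered at one month, with roughly twice the sham amplitude at matched baseline pressure under urethane. The ratio should be reported with its confidence interval. The experiment does not establish whether the increase arises in the muscle or in spinal reflexes, or how large it would be in awake animals.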